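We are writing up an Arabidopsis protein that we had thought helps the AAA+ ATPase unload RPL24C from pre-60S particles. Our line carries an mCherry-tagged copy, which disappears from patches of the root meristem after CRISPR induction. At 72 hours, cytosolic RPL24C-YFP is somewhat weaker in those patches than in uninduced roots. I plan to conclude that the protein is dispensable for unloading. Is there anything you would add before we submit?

Please hold that conclusion, because your images are compatible with failed unloading. The expectation of cytosolic buildup comes from yeast and human cells. Arabidopsis RPL24C-YFP has a high cytosolic baseline that drops when the release machinery is lost. Whether this reflects synthesis, degradation or the tag is unknown. Your measurement pools free and particle-bound protein, so it cannot tell you whether the bound portion grew.

The most valuable addition is a reporter that starts almost absent from the cytosol. Cross N-terminally tagged YFP-NOG1-1 into your line. It normally resides in the nucleolus and, going by the yeast release order, should be stranded outside the nucleus when RPL24C stays bound. BUD20-YFP is a second choice with only qualitative backing.

First inspect uninduced progeny, and do not proceed with a reporter whose cytosol approaches nucleolar brightness. Also test shuttling by giving seedlings 10 µg/mL leptomycin B and looking for nuclear retention.

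Next repeat your 72-hour experiment, using the same laser power, gain and pinhole for induced and control roots. Select knockout cells by their missing mCherry. For each, calculate mean cytosolic YFP minus background. An increase is the sign of a block. There is little imaging evidence behind this assay and no established cutoff, so compare the increase with the scatter among control roots. Add (cytosol − background)/(nucleus − background) only as supporting information, because nuclear depletion is enough to elevate it.

Finally, test retention directly, as a different maturation defect might also strand NOG1-1. Induce callus for six days, separate cytosolic extracts on sucrose gradients, and submit knockout and control 60S fractions for mass spectrometry. Normalize each to its total signal. If RPL24C, NOG1-1 and BUD20 are all enriched, your original idea that the protein is needed for unloading is supported.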